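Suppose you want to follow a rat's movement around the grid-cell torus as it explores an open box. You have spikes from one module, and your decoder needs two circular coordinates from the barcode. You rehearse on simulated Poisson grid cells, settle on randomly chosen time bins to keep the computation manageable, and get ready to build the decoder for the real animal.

That rehearsal can leave you decoding noise. Random bins help a plain Poisson torus, but they largely wash out a recorded one, which appears in the busiest bins. So before extracting coordinates, compute barcodes for both datasets using the most active movement bins and equally many random ones. Do likewise for a simulation with all rates multiplied by one rectified cosine sum, averaging one, at your recorded rhythms. It should behave like the animal. Report everything, then take coordinates from the subset with a clear torus. Oscillations are our likeliest explanation, though that remains unproven.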